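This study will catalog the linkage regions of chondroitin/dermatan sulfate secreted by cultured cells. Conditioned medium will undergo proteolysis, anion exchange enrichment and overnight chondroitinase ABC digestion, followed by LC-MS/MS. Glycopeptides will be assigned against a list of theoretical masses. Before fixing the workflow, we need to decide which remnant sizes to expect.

Search for remnants of six to fourteen sugars, including sulfated and sialylated forms, and remove nucleic acids before lyase digestion. Nucleic acids co-purify and can inhibit the enzyme. In rat insulinoma material, octasaccharides can then predominate, escaping a hexasaccharide-only search. Any shift here probably depends on nucleic acid load and lyase dose. After cleanup, expect mainly hexasaccharides, possibly with longer survivors.

Every sample will therefore receive benzonase (20 mU per 20 µg glycosaminoglycan, 2 hours, 37 °C), heat inactivation and three water washes on a 10 kDa filter, and we will report intensity by remnant size.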